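Look at a plate of yeast after CRISPR editing and you may take the biggest colonies for the successes. If the plasmid carries two copies of the GAL1 promoter, they tend to be failures. They have probably recombined out the editing machinery, kept the marker, and grown without the expense of cutting and repair.

Or count integrated HIV reporter copies in T cells a week after infection. A drug that both blocks integration and silences the virus can look useless, probably because untreated cells expressing viral genes have been outgrown. Both times, we seem to be studying the winners of a growth race that we never meant to hold.

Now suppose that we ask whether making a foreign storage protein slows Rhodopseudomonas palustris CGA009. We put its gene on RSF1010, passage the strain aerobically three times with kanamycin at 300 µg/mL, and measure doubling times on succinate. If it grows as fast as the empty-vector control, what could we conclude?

The protein is our expense, and the passages are our race. The winners may have no plasmid at all, in which case we would be timing nonproducers and calling a harmful protein harmless. So we could not yet conclude that it is free of cost. Nor would growth in antibiotic reassure us, since, unlike those yeast, these cells apparently need not keep the marker.

In CGA009, kanamycin matches gentamicin for a pBBR1 red fluorescent reporter. Change the origin to RSF1010, or the cargo to lacZ, and it leaves less than one plasmid per chromosome, plausibly because it kills slowly. Start with gentamicin at 300 µg/mL. Check that it arrests wild type quickly, with no recovery over ten days on drug-free plates. Then run marker and dxs qPCR on the very cultures you time, control included, and interpret their growth only if the ratio is at least one.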